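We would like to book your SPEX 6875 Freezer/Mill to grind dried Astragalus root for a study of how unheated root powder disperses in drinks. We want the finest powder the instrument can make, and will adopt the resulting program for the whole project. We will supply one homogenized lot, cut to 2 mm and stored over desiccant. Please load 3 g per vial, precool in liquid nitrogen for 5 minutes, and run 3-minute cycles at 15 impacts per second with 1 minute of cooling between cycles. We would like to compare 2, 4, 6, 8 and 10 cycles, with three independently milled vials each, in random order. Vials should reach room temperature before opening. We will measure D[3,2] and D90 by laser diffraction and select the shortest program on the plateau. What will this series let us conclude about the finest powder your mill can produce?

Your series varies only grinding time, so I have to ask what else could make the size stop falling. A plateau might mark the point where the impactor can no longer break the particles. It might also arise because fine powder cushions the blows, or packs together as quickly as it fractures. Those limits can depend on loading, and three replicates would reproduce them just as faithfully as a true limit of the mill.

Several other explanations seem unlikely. Your single dry lot, random order and closed warming cover feed differences, drift and moisture. What I cannot dismiss is the rate, since nothing here shows that the fastest setting grinds finest. The impactor moves freely in an alternating magnetic field, and if it is pulled back before completing its travel, it will strike with less energy. Fewer, harder blows could then make a finer powder than extra cycles at 15 per second ever would. Only a comparison can show whether your root behaves that way.

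As written, your series would tell you when further grinding stops helping at one rate, and I would not call that the limit of the mill. I would keep 3 g per vial, so that any loading effect matches your eventual use, and begin with four cycles at each of 8, 10, 12 and 15 per second. Use your three independent vials per setting and both size measures. Once we have the best rate, we can run your duration series there and choose the shortest program on its plateau.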